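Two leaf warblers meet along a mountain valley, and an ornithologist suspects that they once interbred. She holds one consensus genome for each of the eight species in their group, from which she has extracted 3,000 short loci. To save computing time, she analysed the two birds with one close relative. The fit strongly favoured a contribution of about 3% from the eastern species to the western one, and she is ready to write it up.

**Is her result enough?**
No. With single sequences, decisive support for weak introgression can depend on which species and other gene-flow events are included. How often this happens is unknown.

**What should she run?**
She should run bpp on all eight species, on sets of about five and on several triplets, fitting the larger sets with and without major gene flow elsewhere.

**What can she then claim?**
She can claim introgression if Bayes factors stay above 100 throughout, including with all eight. If verdicts conflict, she should report it as unresolved.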